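One common antibody grips alpha-synuclein right at the edge of the region that packs into aggregates. Use it on brain tissue where aggregation is under way, and nerve terminals look vacant, though an antibody to a distant site still finds protein there. Possibly the packing hides the first site.

Now picture a protein pair that stays joined on a Western blot. Probe for an attached modifier called SUMO, and you may see nothing until you part the subunits. Both times, failure to bind gets mistaken for absence.

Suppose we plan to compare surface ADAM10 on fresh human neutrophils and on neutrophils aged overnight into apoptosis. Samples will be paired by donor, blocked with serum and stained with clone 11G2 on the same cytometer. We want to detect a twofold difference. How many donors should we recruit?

Notice that we have one site, viewed in two different surroundings. If access differs, every replicate inherits the bias. Our aged cells are like the aggregating tissue or the joined pair, and their exposed phosphatidylserine may press the epitope toward the membrane. More donors could simply make a false loss more convincing.

On apoptotic T cells, 11G2 staining nearly vanishes while ADAM10-dependent shedding rises, probably for that reason. In neutrophils this is a suspicion, but enough that 11G2 can't stand alone. So run a pilot. Sort intact cells by annexin V, biotinylate their surfaces on ice, and blot the captured mature ADAM10. If staining falls much further than the blot, drop 11G2 as your abundance measure, and calculate donor numbers from the independent assay's variability.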